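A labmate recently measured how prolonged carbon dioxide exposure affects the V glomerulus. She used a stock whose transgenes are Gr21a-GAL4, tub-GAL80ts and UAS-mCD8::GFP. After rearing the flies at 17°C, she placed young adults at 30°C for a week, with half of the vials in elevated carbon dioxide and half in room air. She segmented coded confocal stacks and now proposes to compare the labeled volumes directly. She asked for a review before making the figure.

Her comparison is appropriate. The thing to check in a GAL80ts experiment like this is what the warm week switches on. When it drives tetanus toxin light chain, high expression in young receptor neurons can injure their axons, and a volume difference may then reflect that injury. One would age such flies at 17°C and induce briefly at about 27.5°C. In her stock, the only UAS transgene is membrane GFP. That source of injury is absent, and full induction helps by giving a bright outline to segment.

Both groups spent the same time at the same temperature, and coding the stacks protected the outlines from her expectations. She should take one value per fly, averaging the two lobes where both are usable, and report the difference between treatments with a confidence interval, allowing for flies that shared a vial. Dividing by the room-air median is fine for display. She can make the figure from the data she has, with no need to repeat the temperature shift.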